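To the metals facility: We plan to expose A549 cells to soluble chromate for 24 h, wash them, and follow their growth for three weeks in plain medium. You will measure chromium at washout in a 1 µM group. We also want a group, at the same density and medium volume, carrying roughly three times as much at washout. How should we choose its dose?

You'll be predicting one exposure from another in an experiment lasting weeks, so I first checked whether the prediction crosses from short treatment to long. Early effects often overstate sustained ones. In A549 cells passaged continuously in chromate, the internal level can settle near a third of the first day's, for unknown reasons.

That difficulty requires continued exposure. Both of your burdens are defined at 24 h, and the later weeks don't enter the calculation. You are changing only concentration, and one-day uptake in these cells is roughly proportional to dose between 1 and 5 µM.

Ordinary scaling will therefore do. Give the second group 3 µM for the same 24 h. Send us the washout pellets as planned, with cell counts, mean cell volumes and an untreated pellet for background subtraction.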